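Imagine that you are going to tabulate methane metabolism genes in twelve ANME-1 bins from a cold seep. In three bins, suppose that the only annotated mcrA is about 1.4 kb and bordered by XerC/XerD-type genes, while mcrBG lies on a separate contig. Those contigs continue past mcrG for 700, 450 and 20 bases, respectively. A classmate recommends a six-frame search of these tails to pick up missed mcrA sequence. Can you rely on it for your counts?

What goes wrong without the search?

Each bin scores one mcrA. Some ANME-1 bins with these features contain an additional fragment beside mcrBG that never appears among the predicted proteins, so the table risks an undercount and treats a truncated gene as the operon's subunit.

How far can the search be trusted?

It is a reasonable way to retrieve such fragments when enough DNA remains. The two longer tails offer a fair chance, whereas finding nothing in 20 bases says nothing about copy number. A hit shows that mcrA sequence is present, without proving that the gene continues to full length or that both pieces come from one strain.

What should go in the table?

Search the tails against a full-length McrA, then align each hit and its bin's short gene to that reference. Where they cover the same residues in different gene neighborhoods, enter two inferred copies, one in the operon and one truncated. Mark the bin with the 20-base tail as undetermined, and exclude it from copy number comparisons.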